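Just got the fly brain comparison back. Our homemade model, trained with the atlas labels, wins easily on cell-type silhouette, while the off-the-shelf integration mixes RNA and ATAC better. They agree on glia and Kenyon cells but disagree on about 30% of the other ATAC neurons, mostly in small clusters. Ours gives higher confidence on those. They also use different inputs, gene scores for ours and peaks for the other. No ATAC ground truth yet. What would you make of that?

I'd provisionally favour the off-the-shelf calls, but neither has won. Your model was trained to separate those labels, so its silhouette and confidence aren't independent evidence. Better mixing can also mean that rare types were wrongly merged.

Gene scores lose distal enhancer information that distinguishes neurons. An RNA label loss usually doesn't improve ATAC calls and, depending on the model, can worsen them or inflate confidence on unfamiliar types. Since inputs and supervision are confounded, rerun yours without the label loss, then with peaks if possible, using three seeds each and the same kNN readout.

The quickest tiebreaker is to cluster ATAC alone and inspect pooled tracks for the disputed groups, after checking depth and doublets. Start with VAChT, VGlut and Gad1, then type-specific transcription factors, ideally withheld from both integrations. Published sorted-neuron ATAC would be a stronger test.

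Keep the agreed calls, and label unresolved clusters broadly, since some may be missing from the atlas.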